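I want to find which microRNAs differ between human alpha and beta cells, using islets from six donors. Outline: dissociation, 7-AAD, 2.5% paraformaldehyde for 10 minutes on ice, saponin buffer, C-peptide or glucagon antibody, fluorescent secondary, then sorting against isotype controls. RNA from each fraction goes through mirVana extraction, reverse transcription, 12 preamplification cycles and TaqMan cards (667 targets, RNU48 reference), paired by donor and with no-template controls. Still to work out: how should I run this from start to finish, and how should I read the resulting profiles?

My first thought is that fixation could trap microRNAs and saponin could let some escape. However, ten minutes on ice is mild fixation, mature microRNAs are mostly held in Argonaute complexes, and both cell types receive the same treatment. A false twofold difference would require one type to lose half its signal relative to the other, which seems unlikely. The primary antibodies do differ, so I'd use RNase-free preparations with RNase inhibitor.

Would RNU48 cancel too? Only if both cell types yield similar amounts, which donor pairing doesn't guarantee. A one-cycle difference would shift every ratio twofold, but I can check that against the mean of commonly detected microRNAs.

I'd go ahead, processing each donor's fractions together. Wash out 7-AAD before fixing, stain cold, promptly sort dye-negative singlets and check purity. Extract total RNA including small species, adding protease digestion if pilot yields are poor, then reverse transcribe and preamplify equal inputs. Drop assays with control signal, and treat values beyond roughly 32 cycles as undetected. Compare paired ΔCt values with false discovery correction, switching to the global mean if RNU48 shifts. I'd read consistent differences as real relative enrichment, reporting targets detected in only one cell type without a fold change.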